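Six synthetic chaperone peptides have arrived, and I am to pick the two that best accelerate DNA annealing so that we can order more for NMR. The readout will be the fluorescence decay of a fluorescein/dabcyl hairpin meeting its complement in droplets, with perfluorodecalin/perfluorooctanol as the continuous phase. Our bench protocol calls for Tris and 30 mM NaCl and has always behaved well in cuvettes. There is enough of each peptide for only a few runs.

My ranking will only mean something if decay changes reflect annealing. At 30 mM NaCl, these droplets can themselves distort the hairpin signal, however reliable the cuvette assay is, and I might credit a peptide for it. I will switch every aqueous stream to 150 mM NaCl, where the distortion should disappear. That value is not proven for every hairpin, so I will overlay droplet and cuvette decays of hairpin and product, with and without peptide, adding salt until they match. Before ranking, I must also confirm that the peptides still bind there.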